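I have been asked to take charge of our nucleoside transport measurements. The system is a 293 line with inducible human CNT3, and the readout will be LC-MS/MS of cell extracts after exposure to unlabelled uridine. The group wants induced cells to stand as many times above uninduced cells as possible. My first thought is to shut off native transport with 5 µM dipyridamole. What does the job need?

I have to think about the denominator. In these cells, that dose of dipyridamole pushes the uninduced uridine signal up close to fourfold, against about twofold for induced cells. I would get taller peaks and half the ratio.

Why would a transport blocker raise the background? The cause is unknown. Equilibrative transporters work in both directions, and the mass spectrometer cannot tell added uridine from the cells' own, so blocking exit might trap uridine in the controls. Dipyridamole could instead be acting on something else, such as uridine metabolism. My choice doesn't depend on the explanation, because the ratio suffers either way.

The selective ENT1 inhibitor nitrobenzylthioinosine (NBMPR) boosts the induced signal while leaving the background about unchanged, for a ratio somewhat above twenty. Going without any inhibitor is almost as good, which gives me an easy fallback.

I will add 50 nM NBMPR along with 10 µM uridine to both cultures, allow 10 minutes at 37 °C, and report induced divided by uninduced.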